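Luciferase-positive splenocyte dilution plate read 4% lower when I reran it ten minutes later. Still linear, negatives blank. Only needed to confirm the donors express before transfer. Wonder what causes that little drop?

Most likely it's just the normal decay of the luciferase signal. Light output peaks soon after luciferin goes in, then drifts down as inhibitory products build up and, in live cells, oxygen and ATP availability shift. The plate may also have cooled between reads, which dims cells that started at 37 °C. A 4% drop over ten minutes is unremarkable either way.

The dilution series is linear and the negatives are blank, so the donors express and I can go ahead with the transfer. If I ever want to compare brightness between donors, I'll read at the same temperature and the same time after adding luciferin.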